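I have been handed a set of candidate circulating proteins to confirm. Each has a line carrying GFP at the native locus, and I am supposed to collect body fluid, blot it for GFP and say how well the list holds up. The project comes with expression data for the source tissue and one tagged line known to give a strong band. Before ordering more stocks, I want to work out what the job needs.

My first thought is to report the fraction with bands, but what would that fraction be if every candidate were real? Tags can spoil folding or secretion, processing can cut them off, and scarce proteins sink into background. I could miss half or more, and my one strong line would never reveal it. That estimate is thinly supported, so I need a measurement from my own bench.

First, I will order at least five independently established circulating proteins with similar endogenous tags, and more if possible. This choice matters most. They must cover the candidates' abundance, size and processing, since easy controls would flatter the assay.

Second, I will handle everything alike, adding an untagged line for background and an intracellular GFP line for leakage.

Third, I will apply one rule. A positive is a reproducible band at the fusion size, absent from the untagged sample and stronger than leakage. Everything else is "not detected, inconclusive."

Fourth, I will count the controls that fail. If all fail, I will troubleshoot before reading the candidates.

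Fifth, with k of n controls visible, I get sensitivity s = k/n and a false-negative rate of 1 − s. I will give the 95% Wilson interval for s, [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84), which will be wide.

Sixth, I will set my confirmed count beside N × s for N candidates. Agreement would fit a good list without validating any unseen protein. A large shortfall would point to false candidates or easier controls.

Seventh, I will compare transcript levels in detected and undetected lines by a Mann–Whitney test, since I cannot presume that expression explains the misses.

For important blanks I can try enrichment or tagged overexpression in the source tissue, remembering that overexpression shows only that a protein can enter circulation.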